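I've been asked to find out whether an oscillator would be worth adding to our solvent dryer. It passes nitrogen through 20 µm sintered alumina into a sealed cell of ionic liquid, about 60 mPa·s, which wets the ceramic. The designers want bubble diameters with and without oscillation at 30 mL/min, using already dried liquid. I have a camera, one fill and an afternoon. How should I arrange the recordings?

My instinct is to shuffle the modes, but both have to use one piece of ceramic. Shuffling assumes that equipment forgets each condition when it ends. When it remembers, the untreated readings become partly treated ones.

This diffuser does remember, probably because reverse pulses wet and constrict its pores. Shuffled steady readings would come out too fine, the existing dryer would look better than it is, and we might turn down a useful upgrade.

After oscillation I should expect steady bubbles about 25–45% smaller, for half an hour or perhaps until the alumina is dried. One fill thus gives me one chance at a baseline. I'll begin with the diffuser clean and dry, focus under steady flow, and isolate the cell while tuning the oscillator. Once size levels off, I'll collect all the steady images over an hour. Then I'll oscillate, match 30 mL/min at the outlet, let size settle and record for another hour. I'll check that the drop clearly exceeds the extrapolated baseline drift, and report it as one run with repeated measurements.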